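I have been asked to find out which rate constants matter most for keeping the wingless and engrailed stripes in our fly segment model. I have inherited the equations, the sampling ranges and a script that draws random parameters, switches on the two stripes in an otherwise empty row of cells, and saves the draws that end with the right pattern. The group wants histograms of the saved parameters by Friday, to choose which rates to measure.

That empty row bothers me, because embryos express ci and ptc before en. From zero, Wingless can activate en before its repressor CN accumulates. I could lose most of the draws that would otherwise succeed, and my histograms would partly reflect who wins that artificial race.

So, for every draw, I will take one cell with EN and HH at zero, set the derivatives of ci, CI, CN, ptc and PTC to zero, and solve with a root finder. Those values go into all cells outside the en stripe. Then I will seed the stripes, rerun and plot.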